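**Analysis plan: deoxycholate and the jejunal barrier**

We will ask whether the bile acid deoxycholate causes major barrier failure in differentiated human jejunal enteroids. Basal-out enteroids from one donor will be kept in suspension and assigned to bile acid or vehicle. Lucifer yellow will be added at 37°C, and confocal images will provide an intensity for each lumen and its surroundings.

Brightness alone will not be scored as injury. Intact enteroids of this kind accumulate the dye, so that rule would assign damage to healthy vehicle controls. Because labs do not all see the same behavior, an EDTA comparison in our own line will fix the endpoint.

After confirming polarity by ZO-1 staining, we will load with 100 µM dye for 30 minutes at 37°C and give three washes in dye-free medium with calcium. We will record each group's bright fraction and measure those lumens against local background at 30, 60 and 90 minutes from dye addition. A matched loaded sample will receive 2 mM EDTA for 30 minutes.

Fading without EDTA will raise suspicion of leakage or bleaching. Dark enteroids will be reported separately and, if numerous, examined in another sample kept in dye before and after EDTA. A negative result will not rule out mild injury.

Should controls remain dark in dye until EDTA is added, the endpoint will be exclusion. Should they load and hold dye until EDTA, we will compare retention between deoxycholate and vehicle.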